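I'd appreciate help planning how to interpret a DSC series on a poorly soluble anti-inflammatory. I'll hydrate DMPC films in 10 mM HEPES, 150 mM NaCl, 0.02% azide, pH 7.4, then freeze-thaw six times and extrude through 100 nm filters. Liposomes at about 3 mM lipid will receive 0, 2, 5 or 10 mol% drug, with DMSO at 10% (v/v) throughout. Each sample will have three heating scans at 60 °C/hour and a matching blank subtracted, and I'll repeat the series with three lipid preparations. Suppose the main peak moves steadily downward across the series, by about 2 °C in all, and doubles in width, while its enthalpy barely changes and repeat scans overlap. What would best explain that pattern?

DMPC's melting temperature reflects the relative stability of its gel and fluid phases, peak width reflects cooperativity, and enthalpy mainly reflects chain melting. DMSO can dehydrate headgroups and shift the transition, but it is at 10% in every sample, including the drug-free one, so it cannot explain a trend with dose.

Your pattern is best explained by drug entering the bilayer and favouring the fluid phase, which lowers the melting point and makes melting less cooperative. The preserved enthalpy means that the chains still melt essentially in full, consistent with drug sitting near the headgroups and upper chains, although DSC cannot establish depth. The overlapping scans indicate a reversible, equilibrated system.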